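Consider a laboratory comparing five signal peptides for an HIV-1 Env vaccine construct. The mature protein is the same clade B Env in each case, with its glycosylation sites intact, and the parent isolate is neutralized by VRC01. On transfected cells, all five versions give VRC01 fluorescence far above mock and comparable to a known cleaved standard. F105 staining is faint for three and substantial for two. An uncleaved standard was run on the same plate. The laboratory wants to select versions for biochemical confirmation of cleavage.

The conventional binding ratio is adequate for this selection. For each construct, calculate (VRC01 − mock)/(F105 − mock) and compare it with the two standards. VRC01 recognizes both cleaved and uncleaved Env, whereas F105 favors uncleaved or open forms, so a high value points to closed, cleaved trimers. Where F105 is indistinguishable from mock, report the ratio simply as high.

The ratio becomes misleading when the CD4 binding site is shielded, for example by the glycan at position 197, so heavily that neither antibody stains. A properly cleaved Env can then look like a failure even though VRC01 neutralizes it. In that circumstance, PGT151 and non-neutralizing binding must each be assessed against an outside expression marker such as 2G12 or PGT121.

All five constructs here stain strongly with VRC01. The site is evidently accessible, and a larger antibody panel is unnecessary. The two lower ratios reflect real exposure of the F105 epitope, so those versions can be set aside. The other three proceed to immunoprecipitation of plasma membrane Env, where abundant gp120 and little gp160 would confirm cleavage.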